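A zebrafish biologist naturally assumes that a jaw glowing with calcein, a dye for mineral, is showing bone. However, the overlying skin bears spikes whose dead, leaky caps also take up the dye. When these are shed, the jaw seems to lose mineral. A reagent that is selective in one setting can find additional targets in another, and changes in those are then assigned to the intended one.

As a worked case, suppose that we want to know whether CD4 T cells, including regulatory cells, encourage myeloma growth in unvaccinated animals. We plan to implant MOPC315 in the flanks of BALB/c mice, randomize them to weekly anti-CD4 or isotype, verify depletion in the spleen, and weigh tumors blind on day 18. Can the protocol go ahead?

The protocol trusts the antibody to find only T cells, as the microscopist trusts the dye to find only bone. The implant, like the skin, is another tissue exposed to the reagent. If it binds antibody and suffers for it, lighter tumors would be misread as release from immune suppression. Skin can be excluded from an image by depth, but a tumor's weight cannot be divided by cause, so the separation must be built into the experiment.

MOPC315 reportedly expresses CD4 despite its plasma cell origin. Anti-CD4 can reduce its growth, probably directly, although the evidence is slight and regulatory cell removal remains possible. First stain the stock and tumor from untreated mice with the depleting clone, excluding host lymphocytes. If either is positive, test the antibody in hosts lacking T cells, where continued slowing would favor direct action. Then ask the original question with a Cd4-knockout tumor, after confirming that it grows normally and is unaffected by the antibody in those hosts.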